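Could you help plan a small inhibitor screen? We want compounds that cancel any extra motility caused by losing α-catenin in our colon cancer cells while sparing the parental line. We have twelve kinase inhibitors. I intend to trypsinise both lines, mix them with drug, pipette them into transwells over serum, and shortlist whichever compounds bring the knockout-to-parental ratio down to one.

Let both lines form dense layers on the inserts before introducing drug or attractant. Newly dissociated parental cells have no junctions and may match the knockout, giving a ratio of one even with vehicle. Plate roughly 120,000 cells/cm², hold them for 12 hours without serum, insulin or IGF1 in either chamber, then add compounds gently and transfer over serum. Colon cells may respond differently to starvation, so screen only once parental borders stain for E-cadherin and the vehicle wells show a clear gap between genotypes.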